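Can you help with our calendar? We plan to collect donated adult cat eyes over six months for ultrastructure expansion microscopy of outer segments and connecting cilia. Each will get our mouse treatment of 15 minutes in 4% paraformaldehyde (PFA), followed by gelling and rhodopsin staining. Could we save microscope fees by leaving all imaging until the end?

That commits scarce specimens to a borrowed preparation before anyone sees the outcome. Timing that suits one tissue may not protect the frailest structures in another, and damage cannot be undone later.

In dogs, 15 minutes leaves outer segments torn and swollen beside normal cilia, probably because their membranes are inadequately stabilized. Cats may differ, but you risk discovering that six months of outer segments are unusable.

Book an early session. Fix one eyecup of your first pair briefly, and give the other 3 hours in 4% PFA, then 24 hours in 2%. In dogs, this improves preservation without detectably altering expansion or ciliary protein localization. Denature both for 90 minutes at 95°C, compare rhodopsin and cone arrestin with unexpanded sections, and check for roughly fourfold expansion. Collect the rest using whichever schedule passes.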